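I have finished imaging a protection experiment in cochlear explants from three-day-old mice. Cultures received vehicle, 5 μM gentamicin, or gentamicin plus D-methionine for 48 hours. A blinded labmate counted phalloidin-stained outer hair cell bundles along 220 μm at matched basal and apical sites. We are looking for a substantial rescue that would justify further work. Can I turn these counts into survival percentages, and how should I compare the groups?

Your drug is gentamicin, at 5 μM for 48 hours in neonatal mouse tissue, and under those conditions bundle counts are a reasonable estimate of survival. They become misleading with cisplatin, which more often decapitates hair cells and leaves bundles with no body, making a cell body stain necessary. None of your cultures received cisplatin, and the occasional remnant after gentamicin is too rare to mimic a substantial rescue. Go ahead with the counts you have.

1. Use one count per explant at each site, and note which explants came from the same pup.
2. Calculate survival as 100 × mean treated bundle count / mean vehicle bundle count for that site.
3. Keep base and apex apart. Gentamicin can spare more apical tissue, so pooling could dilute both the injury and the rescue.
4. Compare gentamicin plus D-methionine with gentamicin alone, reporting the difference with a confidence interval that accounts for shared pups.

State in your methods that survival was estimated from phalloidin-labeled bundles at fixation.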